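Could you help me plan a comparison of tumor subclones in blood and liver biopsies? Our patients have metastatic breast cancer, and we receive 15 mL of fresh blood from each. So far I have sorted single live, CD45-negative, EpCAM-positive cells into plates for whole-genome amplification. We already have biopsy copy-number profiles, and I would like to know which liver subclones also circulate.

Widen the sort first, or a subclone could appear absent because you discarded its cells. Some circulating tumor cells display CD45, possibly borrowed from leukocyte vesicles.

Add one lineage channel combining CD3, CD14, CD16, CD19, CD20 and CD56, keeping CD45 on another color. Take live, nucleated singlets with loose scatter limits. Set EpCAM positivity using stained healthy blood and fluorescence-minus-one controls, then fill three plates with EpCAM-positive cells:

- The first receives lineage-negative cells without CD45.
- The second receives lineage-negative cells with CD45.
- The third receives lineage-positive cells, because breast tumor cells can carry CD3 and sometimes CD14 too.

Image the cells to rule out attached leukocytes. Collect as many as possible, since most may fail sequencing quality control. Genomic evidence for the added groups is sparse, so require copy-number alterations against the patient's flat leukocyte profiles before including a cell.

Then match confirmed cells from all three plates to biopsy subclones by shared breakpoints. An unmatched subclone may still circulate rarely, in clusters or without EpCAM.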